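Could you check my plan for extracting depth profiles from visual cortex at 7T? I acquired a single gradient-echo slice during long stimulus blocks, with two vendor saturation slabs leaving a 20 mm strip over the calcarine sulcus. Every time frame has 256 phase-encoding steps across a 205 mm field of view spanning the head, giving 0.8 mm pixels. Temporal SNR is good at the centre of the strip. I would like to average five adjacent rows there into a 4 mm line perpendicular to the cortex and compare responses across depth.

Your plan is sound, and you can average those rows. Slab edges become a problem when saturation alone sets the width of a line and the readout sums everything across it. Signal surviving beneath the soft edges then broadens the line, and the gap must be calibrated against width and signal loss.

Your frames are phase encoded across the whole head. Any incompletely suppressed tissue appears in its own pixels, so the width comes from the rows you select, subject to ordinary image blur. Closing the gap or programming sharper bands would not improve that localisation.

Correct for in-plane motion and align the slice with the anatomy. Choose five rows where the cortex is flat, then mark the pial and white matter boundaries and confirm that they line up across the rows. Average the rows at each depth, fit your block model, and express the responses as percentage change from baseline. Report a 4 mm averaging width with 0.8 mm sampling, and allow for the usual gradient-echo bias towards superficial veins when interpreting the profile.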